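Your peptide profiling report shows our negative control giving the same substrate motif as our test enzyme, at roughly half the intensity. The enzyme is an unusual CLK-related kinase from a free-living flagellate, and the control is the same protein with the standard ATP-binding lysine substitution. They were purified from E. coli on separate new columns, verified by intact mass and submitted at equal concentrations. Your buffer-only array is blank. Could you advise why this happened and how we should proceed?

The likeliest explanation is that your lysine mutant is still active. This substitution nearly abolishes activity in most kinases, but a divergent one can keep around half. Yours may tolerate it or use another nearby lysine, or the alignment may have picked the wrong one. The matching motif, separate columns and blank array argue against bacterial contaminants, column carryover and assay background. Half the intensity need not mean half the activity, though, because the wild-type signal may have saturated.

Please first recheck your intact mass data for additions of 80 Da. CLKs commonly autophosphorylate in E. coli, so a phosphorylated mutant would strongly support residual activity. Also check the lysine's position in an AlphaFold model.

We recommend making several candidate controls together, since mutations are less predictable in an unusual kinase. Change the catalytic-loop aspartate to asparagine or alanine, alone or combined with the lysine substitution. Separately, mutate the magnesium-binding aspartate and any atypical activation-loop residue. Before repeating the arrays, compare these with both existing proteins and a mock purification on one of the best peptides, using matched threefold enzyme dilutions and a short time course. Include a low ATP concentration, around 10 µM, since high ATP can mask a binding defect. Choose a soluble, well-expressed mutant that stays near background at the array's ATP concentration too.

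If the new control is inactive on the array, you can attribute the motif to your kinase and retain the existing wild-type data. If it gives the same motif, the next step is a fresh preparation, handled separately, to exclude trace wild-type contamination, which intact mass can miss.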